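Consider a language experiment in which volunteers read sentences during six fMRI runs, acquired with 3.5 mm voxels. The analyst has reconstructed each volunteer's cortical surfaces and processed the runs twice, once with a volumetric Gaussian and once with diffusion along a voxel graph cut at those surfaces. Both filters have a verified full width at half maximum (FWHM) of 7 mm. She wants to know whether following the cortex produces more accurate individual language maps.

Equal widths do not make this a fair contest. These voxels are about as thick as cortex, so the graph is nearly a sheet and offers far fewer voxels to average. Any score that penalizes blur can favor diffusion simply because it does less.

The essential step is to equalize noise reduction. Pass many unit-variance white noise volumes through each pipeline, including resampling, on every volunteer's own grid and graph. At each gray matter voxel, calculate the effective number of voxels averaged, N = 1/output variance. Narrow the Gaussian until its median N equals that of diffusion. Because real noise is spatially correlated, check this match against residual variance in the reading runs.

Next, analyze the data unsmoothed and at several widths, building the reference from separate runs. Plot Dice, correlation and absolute error against N. A shared curve means that averaging suffices to explain the difference, whereas an advantage at matched N supports an anatomical benefit. If neither filter beats the unsmoothed maps, the winner has merely degraded agreement less.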